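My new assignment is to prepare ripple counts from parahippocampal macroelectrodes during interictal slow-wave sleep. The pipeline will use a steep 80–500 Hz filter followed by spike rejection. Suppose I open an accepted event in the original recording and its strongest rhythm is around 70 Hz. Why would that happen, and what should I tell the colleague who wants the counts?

I'd say it's common: roughly a fifth of pooled detections in these recordings peak under 80 Hz. Why remains unresolved. A gamma burst's spectrum might spill into the passband, or a real ripple might trigger detection while something slower dominates.

I can measure without settling that. I'll handle hum and search every unfiltered spectrum across 60–500 Hz. Where regular raw cycles exceed 12.5 ms and a low peak outlasts baseline correction, with no distinct faster peak, I'll start by tallying the event as gamma and give my colleague both counts.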